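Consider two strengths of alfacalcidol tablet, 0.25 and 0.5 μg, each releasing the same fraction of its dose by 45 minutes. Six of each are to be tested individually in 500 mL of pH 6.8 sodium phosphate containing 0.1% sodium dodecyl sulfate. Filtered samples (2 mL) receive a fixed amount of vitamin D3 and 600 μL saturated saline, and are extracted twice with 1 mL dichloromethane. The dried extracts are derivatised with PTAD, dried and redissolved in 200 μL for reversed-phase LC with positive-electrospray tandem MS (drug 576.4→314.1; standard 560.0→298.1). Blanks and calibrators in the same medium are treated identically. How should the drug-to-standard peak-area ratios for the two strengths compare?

I'll start in the vessel, where full release would give 0.5 and 1 ng/mL. Both are comfortably soluble with surfactant present, so equal fractional release puts twice as much drug in one sample as in the other, at most 1 and 2 ng.

At the filter, I could lose some of this greasy molecule before the vitamin D3 is there to correct for it. A proportional loss would leave the comparison intact. Only a saturable loss would distort it: a fixed 0.2 ng, for example, would turn 2.0 into 2.25 at full release. With about a millionfold excess of surfactant by mass coating surfaces and carrying the drug, I expect little of that.

Next I follow it into dichloromethane. Could micelles hold it back, or could carried-over dodecyl sulfate suppress the signal? Both compounds strongly favour the organic phase, the saline helps the layers separate, and there are two extractions. Their recoveries and ionisation may differ, but the medium is identical for both strengths, so those factors cancel. They would have to change with a nanogram of drug to matter.

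After drying, the few picomoles of drug react with PTAD, which at any ordinary loading is in vast excess. The adduct forms as two epimers, in proportions independent of dose, so I just need to integrate them consistently. I also check that I'm measuring the right products. Adding PTAD (175) and a proton to alfacalcidol (400) gives 576, and vitamin D3 (384) gives 560. The fragments at 314 and 298 retain the A ring and differ by the drug's extra oxygen, as they should. The final solutions contain at most about 5 and 10 ng/mL drug equivalent, where I expect a linear response.

So the 0.5 μg tablets should give about twice the drug-to-standard peak-area ratio of the 0.25 μg tablets, and the same percentage dissolved once I calibrate and divide by dose.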